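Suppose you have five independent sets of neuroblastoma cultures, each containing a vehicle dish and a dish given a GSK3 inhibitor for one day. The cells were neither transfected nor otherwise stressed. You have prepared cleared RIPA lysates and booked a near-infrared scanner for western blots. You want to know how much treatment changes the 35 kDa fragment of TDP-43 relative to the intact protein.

Most people would reach for Proteintech 10782-2-AP, since its immunogen overlaps the fragment. But band intensity is roughly abundance times detection efficiency, plus background, and overlap does not guarantee efficiency. A scarce, poorly detected fragment leaves essentially background, so even halving it changes nothing visible, while plentiful intact protein still appears.

Therefore, begin with Abcam ab57105, which can detect both at basal levels. Subtract local background from unsaturated bands and divide treated fragment/full-length by vehicle fragment/full-length. Because findings differ between laboratories, verify that well under half your vehicle signal would still exceed background.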